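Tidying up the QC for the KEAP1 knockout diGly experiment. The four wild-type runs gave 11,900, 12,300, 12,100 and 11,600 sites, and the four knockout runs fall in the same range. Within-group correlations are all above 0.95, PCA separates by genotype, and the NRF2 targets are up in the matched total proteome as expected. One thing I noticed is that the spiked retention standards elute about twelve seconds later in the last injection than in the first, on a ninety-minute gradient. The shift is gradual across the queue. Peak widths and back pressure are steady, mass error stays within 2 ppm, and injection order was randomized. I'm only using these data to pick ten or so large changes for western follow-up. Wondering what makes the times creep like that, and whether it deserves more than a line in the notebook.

A line in the notebook is enough. Twelve seconds on a ninety-minute gradient is about 0.2%, which is ordinary drift across a queue. Steady peak widths, pressure, mass accuracy and site counts say the system was healthy, and randomizing the order keeps the drift from masquerading as a genotype effect.

The creep most likely comes from the column's surface changing slightly as it sees more sample. Slow evaporation of acetonitrile from solvent B would also make peptides elute later, as would a small fall in temperature. You don't need to work out which, since retention alignment easily absorbs a shift this size. I'd only look again if it grew to a minute or more, jumped suddenly, or came with broader peaks or changing pressure, starting with fresh solvents and a leak check.

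The entry can read, "Retention standards drifted gradually by +12 s over eight randomized runs, all other QC stable, no action taken."

Now you can pick the ten candidates, favoring large changes that hold across replicates, ideally at several sites per protein. Compare each with the total proteome, because NRF2 targets can gain diGly signal simply by being more abundant. Sites that fall in the knockout while their protein holds steady or rises are the better leads for direct KEAP1 substrates, and those whose protein rises will be easiest to confirm by western.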